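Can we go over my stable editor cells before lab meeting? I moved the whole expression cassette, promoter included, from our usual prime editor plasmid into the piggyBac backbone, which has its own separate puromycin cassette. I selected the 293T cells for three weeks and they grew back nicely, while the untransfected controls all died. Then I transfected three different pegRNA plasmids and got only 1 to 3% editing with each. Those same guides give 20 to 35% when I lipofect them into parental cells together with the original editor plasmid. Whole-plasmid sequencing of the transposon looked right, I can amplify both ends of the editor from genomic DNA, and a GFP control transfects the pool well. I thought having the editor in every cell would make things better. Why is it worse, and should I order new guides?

My best bet is that the pool makes too little editor because of the promoter you carried over, so don't order new guides. Yours already work. Check your map, since most standard editor plasmids use CMV, and an integrated CMV editor can do worse than transient lipofection in 293T cells. Silencing is the suspected reason, though that isn't proven. Even unsilenced, a few integrated copies may make far less protein than a transient transfection. Puromycin selects only for its own cassette, so cells can survive with the editor off. Your PCR shows that the DNA is there, but not that it's expressed.

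The quickest test is to transfect the pool with your best pegRNA, with and without the original editor plasmid, alongside parental cells given both. Keep the guide amount constant, include any nicking guide you normally use, and read at 72 hours. If extra editor restores 20 to 35%, editor supply is the problem. Run a Cas9 western too, with transiently transfected cells as the positive control. A faint or absent band near 240 kDa supports low expression. Shorter bands suggest the less likely possibility of truncation or aberrant splicing, which PCR of the two ends would miss. If the protein is plentiful and extra editor doesn't help, check for differences between the transfections and try an earlier freeze of the pool.

To fix it, I'd rebuild with CAG driving the editor, or full-length EF1α as a second choice, with the resistance gene linked through P2A or an IRES, so survival requires editor expression. Keep the cells on selection, freeze early vials, and compare the new pool with transient cotransfection before relying on it. A linked fluorescent marker also lets you sort the brightest cells. Raising puromycin on the current pool is unlikely to help much.

If you'd rather salvage it, screen a dozen or two clones with your best guide. You can also select for the guide plasmid and read at 7 to 10 days, since low editor levels need longer. Meanwhile, cotransfection will keep your experiments moving. For lab meeting, I'd say that integration worked, the guides are validated, and editor expression is the next thing to test.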